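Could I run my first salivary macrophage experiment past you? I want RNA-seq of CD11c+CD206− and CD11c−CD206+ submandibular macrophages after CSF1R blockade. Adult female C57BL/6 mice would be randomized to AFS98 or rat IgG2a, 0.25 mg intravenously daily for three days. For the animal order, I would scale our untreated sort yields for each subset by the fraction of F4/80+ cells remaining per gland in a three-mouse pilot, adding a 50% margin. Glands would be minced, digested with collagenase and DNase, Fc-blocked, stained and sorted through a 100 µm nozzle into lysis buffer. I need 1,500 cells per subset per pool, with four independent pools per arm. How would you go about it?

The experiment depends on the scarcer subset reaching 1,500 cells in every treated pool. Digestion and sorting will lose many macrophages, but the untreated sort yields already include those losses. A 100 µm nozzle and collection into lysis buffer suit low-input RNA-seq. Warm digestion can induce stress genes, although both arms share that exposure, so it is unlikely to dominate the comparison. Rat IgG2a is the appropriate control, and three days leaves little time for an anti-rat antibody response.

The weaker step is applying one F4/80 survival fraction to both subsets. That assumes equal sensitivity to CSF1R blockade, yet these populations may differ in turnover, CSF1 dependence and exposure to circulating antibody. Total F4/80 counts mostly follow the most abundant population and can include less sensitive cells, such as eosinophils. The pilot could therefore show convincing partial depletion while one target subset has almost disappeared, though findings on how unevenly these subsets are depleted vary between labs.

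As a rough illustration, if a subset making up 85% of macrophages retains half its cells and the other retains 5%, overall survival is about 43%. The calculation would overestimate the second subset's yield nearly ninefold, far beyond a 50% margin. The shortage would emerge only on sorting day, after all the mice had been treated. Which subset would suffer more is uncertain, but the planned pilot can reveal that without extra animals.

I would make one change before ordering: take the three pilot mice through the full staining and sorting procedure, and size the pools from the recovered cells per mouse of the scarcer subset, keeping the 50% margin. If that implies an impractical number of animals, that subset is better reported as a cytometric depletion result than sequenced. I am fairly confident that unequal depletion is a large enough risk to justify this, and the rest can proceed as planned.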